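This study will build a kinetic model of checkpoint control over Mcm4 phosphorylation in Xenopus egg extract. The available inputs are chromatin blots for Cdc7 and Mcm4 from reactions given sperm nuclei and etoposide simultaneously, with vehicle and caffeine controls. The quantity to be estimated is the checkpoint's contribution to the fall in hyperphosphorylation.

Fit the model to new reactions given etoposide about 30 minutes after sperm, with nuclear formation and checkpoint activation confirmed. Simultaneous addition traps topoisomerase II on decondensing chromatin, restricts nuclear growth and reduces bound Cdc7 independently of the checkpoint. Since Cdc7 is otherwise in surplus, caffeine-reversible loss of hyperphosphorylation probably requires this deficit plus checkpoint-driven dephosphorylation, so the existing blots would overstate the checkpoint's effect. Evidence across laboratories is mixed. Before fitting, therefore, compare nuclear size, Cdc7 and Mcm4 under both schedules, including caffeine controls.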